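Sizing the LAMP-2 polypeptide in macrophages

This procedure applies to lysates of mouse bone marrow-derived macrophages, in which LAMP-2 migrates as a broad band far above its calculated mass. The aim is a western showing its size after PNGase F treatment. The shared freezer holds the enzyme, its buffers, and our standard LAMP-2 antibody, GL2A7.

1. Order an antibody validated on PNGase F-treated mouse LAMP-2, such as a tested tail antibody matching your isoform. Our stock GL2A7 is likely to lose binding and leave the treated lane blank.
2. Prepare matched reactions with and without enzyme, so that handling losses can be recognized.
3. Probe with the new antibody and size the product, which should lie near 40-50 kDa once the N-glycans are gone.
4. Check GL2A7 on duplicate lanes once, since not all labs agree about its behavior. A product visible only with the new antibody confirms lost recognition.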